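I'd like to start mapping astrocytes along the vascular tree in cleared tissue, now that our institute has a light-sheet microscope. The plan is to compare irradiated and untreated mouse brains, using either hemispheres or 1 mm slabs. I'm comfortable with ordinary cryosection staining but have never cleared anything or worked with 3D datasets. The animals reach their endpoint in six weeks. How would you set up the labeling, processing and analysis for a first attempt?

I'd start with 1 mm slabs and iDISCO+, which is inexpensive and close to the staining you know. Slabs label faster and more evenly, so save hemispheres for when you need intact arterial trees. First check that the microscope's objective and chamber tolerate dibenzyl ether (DBE). Ethyl cinnamate is a gentler alternative, while CUBIC suits aqueous optics or native fluorescent proteins.

Use GFAP for astrocytes, pooled CD31 and podocalyxin for vessels, and alpha smooth muscle actin to identify arterioles. Put GFAP in 647, vessels in 568 and actin in 790 if available, keeping 488 for autofluorescence. Irradiation raises GFAP, so more signal may mean reactivity rather than more coverage. Check endfeet separately with AQP4.

Perfuse with PBS and 4% PFA, postfix overnight, and cut matched slabs on a vibratome. Follow the published methanol pretreatment, overnight 5% peroxide bleach, permeabilization and blocking. Start with primaries around 1:200 to 1:500 and secondaries at 1:500, each for four to five days at 37°C, with a day of washing after each. Dehydrate in methanol, delipidate in dichloromethane in a hood, and clear in DBE. Spin down the secondaries beforehand to reduce bright speckles.

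Spend week one testing the antibodies on methanol-treated cryosections, weeks two to four taking spare brains through to analysis, and the remainder troubleshooting. Cut across one stained slab and image the cut face to check penetration. Fixed study brains can wait in PBS with azide if you need longer.

Image one or two predefined regions at about 1 to 2 µm per pixel with 2 to 3 µm steps, and arrange a few terabytes of storage. Stitch in BigStitcher, segment in ilastik or Imaris, and extract vessel diameters and branches with VesselVio. Measure GFAP volume fraction in 5 µm bands outward from the wall, split by vessel class. This measures proximity, so use confocal for true contact. Process both groups together, analyze blind, and treat each mouse as one replicate.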